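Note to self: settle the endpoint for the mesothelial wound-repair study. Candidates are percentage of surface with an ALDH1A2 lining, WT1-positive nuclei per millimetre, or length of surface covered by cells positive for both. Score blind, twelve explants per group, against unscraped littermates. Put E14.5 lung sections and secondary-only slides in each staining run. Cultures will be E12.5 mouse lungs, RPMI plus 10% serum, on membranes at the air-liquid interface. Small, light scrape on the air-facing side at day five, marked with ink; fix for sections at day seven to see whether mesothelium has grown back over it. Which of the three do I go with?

ALDH1A2 alone would give me a continuous lining to measure, but its expression can change with injury. WT1 nuclei per millimetre would undercount cells that spread to close a gap, and could include cells that have moved just beneath the surface. Length covered by cells positive for both comes closest to what I mean by regrowth. All three, though, assume that an uninjured explant still has a marker-positive mesothelium on its upper face after five to seven days in culture.

Nothing in my plan establishes that beforehand. An E12.5 lung normally grows bathed in fluid inside a closed cavity, whereas these will flatten on a membrane, in a simple serum medium, with the relevant surface under only a thin film. The mesothelium could die, migrate inward or switch off both markers while the epithelium goes on branching and the explant looks healthy. I don't know that it will, but if it does, I would be scraping a surface with no identifiable mesothelium and no neighbouring lining to repair it.

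The E14.5 sections and secondary-only slides take care of failed antibodies and secondary background, and blinding handles scoring bias, but none of these speaks to survival in culture. Unscraped littermates would reveal the loss, though only after I had spent the whole cohort. They also cannot tell me whether a light scrape removes the layer, so a covered patch at day seven might never have been bare.

One litter and a week of culture, plus staining, can answer both questions. I'll fix a few unscraped explants at days five and seven, and a few immediately after a day-five scrape, then stain the air-facing surface for both markers. If the unscraped lining is continuous and the scrape leaves a clear gap, I'll run the study using double-positive length as a fraction of the inked region. If cells survive the scrape, I'll adjust its depth. If the lining is already patchy or absent, I'll wound earlier or change the culture conditions before committing twelve explants per group to any endpoint.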